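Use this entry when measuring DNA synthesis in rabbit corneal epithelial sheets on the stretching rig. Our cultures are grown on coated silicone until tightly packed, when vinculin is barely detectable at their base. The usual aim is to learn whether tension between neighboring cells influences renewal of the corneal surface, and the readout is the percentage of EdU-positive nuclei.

1. Inhibit focal adhesion kinase (FAK) in stretched and static wells, starting two hours early and continuing throughout. Despite faint vinculin, stretch can activate FAK, promoting growth that obscures junctional inhibition.
2. Include vehicle pairs to show what the drug uncovers.
3. Keep the inhibitor on control and α-catenin knockdowns, because otherwise there may be no decrease to abolish.
4. Divide stretched by static EdU percentages. A value below one that α-catenin depletion restores implicates junctions.
5. Check phospho-FAK and the direction of the growth response yourself, because laboratories disagree and cornea may differ.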